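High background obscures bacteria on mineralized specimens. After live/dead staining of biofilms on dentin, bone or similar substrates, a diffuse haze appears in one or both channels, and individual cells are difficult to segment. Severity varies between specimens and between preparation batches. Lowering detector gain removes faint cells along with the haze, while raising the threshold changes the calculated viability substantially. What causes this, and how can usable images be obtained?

The usual cause is dye retained by the matrix, especially where smear layer or acid-exposed collagen varies between preparations. In dentin, hypochlorite damage, particularly with EDTA, can add a red haze that fades with depth and mimics killing. Tissue autofluorescence, mainly green, comes next, followed by stained extracellular DNA and medium residue.

To distinguish them, image an unstained sterile specimen and a stained sterile specimen at the experimental settings, both taken through the full preparation and treatment. Haze without dye is autofluorescence, haze appearing after staining is dye binding, and haze confined to colonized specimens suggests biofilm material.

For dye binding, try two- to fivefold less dye, stain for 10 to 15 minutes, and rinse gently three times in saline. Standardize cutting and any EDTA treatment, and keep specimens wet. Prepare dentin without hypochlorite, since rinsing cannot undo the damage. For autofluorescence, avoid aldehyde fixatives and scan sequentially with narrow windows, around 500 to 540 nm for SYTO 9 and 610 to 660 nm for propidium iodide. For biofilm haze, rinse off the medium before staining and test DNase on a spare specimen, since it can also loosen the biofilm. In every case, use a pinhole of one Airy unit and image near the surface.

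Remove remaining haze by rolling-ball subtraction with a radius several times the cell width, then apply fixed thresholds established from live and killed controls on the same substrate. If modest threshold changes still alter the ranking of groups, or treated sterile specimens still register dead cells, use colony counts for viability and keep the images for location.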